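Genome analysts have a method for spotting when mobile DNA elements called SVAs carry neighbouring sequence to new addresses. It demands a passenger segment of some minimum length that matches just one location. Real passengers can be tiny, or shared among sibling insertions, and these go uncounted.

Drug hunters use the program FTMap to find pockets where simulated molecules cluster. Its cutoff, borrowed from soluble proteins, rejects many real receptor pockets, probably because other sites draw the molecules away. Both rules mistake a common trait of real cases for a necessary one.

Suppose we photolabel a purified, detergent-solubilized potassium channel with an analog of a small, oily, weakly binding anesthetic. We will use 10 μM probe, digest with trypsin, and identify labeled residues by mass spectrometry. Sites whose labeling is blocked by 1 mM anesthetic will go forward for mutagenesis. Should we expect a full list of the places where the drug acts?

Here too, one compulsory test stands before any independent examination, so real cases that fail it disappear. Blocking, or protection, is our length limit or score cutoff. Expect a list that may be short, crediting the drug's action to too few pockets.

A real site can stay labeled despite a hundredfold excess of drug, perhaps because the probe binds more tightly or both fit together. The evidence comes from one protein, so the frequency is unknown. Let protection promote a site, and call the others unresolved. Titrate the probe at 3, 10, 30 and 100 μM, favoring sites that label early and plateau. Advance unprotected ones when structural or functional evidence agrees, allowing for a pocket one or two helical turns from the labeled residue.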